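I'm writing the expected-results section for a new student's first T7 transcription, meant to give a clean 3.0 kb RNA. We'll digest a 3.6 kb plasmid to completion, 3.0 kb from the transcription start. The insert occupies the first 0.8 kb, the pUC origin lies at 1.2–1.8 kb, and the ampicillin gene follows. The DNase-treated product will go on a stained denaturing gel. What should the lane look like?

Predicting size from the cut assumes an uninterrupted journey, and yours continues well beyond the insert into DNA that was never designed for this use. If such a region stops even some polymerases at a fixed place, a single template yields two distinct products.

You couldn't tell from the map, but the pUC origin can do this to T7 polymerase, probably because it contains something like a terminator. So be prepared for the 3.0 kb band plus another between 1.2 and 1.8 kb. About half the molecules may be short, although that estimate rests on few templates and may not hold for both orientations. Stain follows mass, so an equal number of 1.5 kb molecules would look only half as bright. Your student could easily dismiss them as slight degradation and repeat the work to no benefit.

To get the clean lane you want, the transcribed region must exclude the origin. If a shorter RNA will serve, end the template before 1.2 kb. If it must be 3.0 kb, add at least 1.8 kb between promoter and origin, and choose a new cut at 3.0 kb that falls before the origin. That should give one band, but try it on a small scale yourself before promising the student so.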